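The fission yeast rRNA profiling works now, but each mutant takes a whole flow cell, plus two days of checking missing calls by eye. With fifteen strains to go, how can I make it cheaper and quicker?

Barcode the strains so they share flow cells, and replace the checking by eye with a script that compares a fixed list of sites against wild type. You only need about 1,000 to 2,000 reads across each site, so a whole flow cell per mutant is far more than necessary.

1. Downsample an existing run to 500, 1,000, 2,000 and 5,000 reads per rRNA. Find where the calls stabilise and aim for twice that, to allow for uneven pooling.
2. Use barcoded adapters with SeqTagger or WarpDemuX, checking which barcode sets support your chemistry before ordering. With four barcodes, three mutants plus wild type per run means five runs, and a larger set could cut that to one or two. Ligate and reverse transcribe separately, then pool equal amounts before adding the motor adapter.
3. Include a mutant you've already profiled in the first pool. Its lost site will reveal any barcode cross-talk.
4. Stop once the weakest barcode has enough reads, then wash and reuse the flow cell. Washing may leave some RNA behind, so change barcodes between loads where possible.
5. Mark known sites that your wild type doesn't reliably call as not assessable, and stop checking them in mutants, since their absence tells you nothing. Decide site by site, because the same modification can be called at one position and missed at another. Blind spots can differ between labs, so check the list against your own identically processed wild-type runs.
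6. Have the script report depth, modified fraction, filtered reads and difference from wild type at every remaining site. Missing calls often reflect low coverage or confidence filtering, so label each site as retained, reduced, lost or not assessable. If you use modkit, its failed and no-call counts help separate these, and a fixed threshold keeps samples comparable.
7. Tune the rules on the mutants you've already checked by hand. A reasonable start is to flag changes above 20 percentage points with at least 200 usable reads. Plot only flagged sites beside wild type, merging neighbours because one lost modification can disturb several positions.

Screen all fifteen once, then run biological replicates of the interesting ones. If barcoding proves troublesome, short sequential runs with washes still save money, though carryover can make a complete loss look partial. For strains where only one or two 2'-O-methyl sites matter, low-dNTP primer extension is cheaper still.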